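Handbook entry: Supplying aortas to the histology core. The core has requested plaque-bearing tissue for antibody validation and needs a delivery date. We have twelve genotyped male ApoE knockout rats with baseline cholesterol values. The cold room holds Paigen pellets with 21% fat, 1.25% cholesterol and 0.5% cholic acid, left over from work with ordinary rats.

Plaque accumulates over months because these rats clear lipoproteins poorly. That same defect probably makes rich food acutely dangerous.

1. Leave those pellets unused. Ordinary rats tolerate them for months, but all knockouts may die without warning inside two weeks, apparently from fluid-filled lungs.
2. Schedule chow-fed tissue for six months of age, when mild root lesions are expected.
3. Before promising larger lesions, try a milder diet in a few closely watched knockouts for four weeks or longer. Laboratories report mixed outcomes, so survival needs confirming in our colony.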